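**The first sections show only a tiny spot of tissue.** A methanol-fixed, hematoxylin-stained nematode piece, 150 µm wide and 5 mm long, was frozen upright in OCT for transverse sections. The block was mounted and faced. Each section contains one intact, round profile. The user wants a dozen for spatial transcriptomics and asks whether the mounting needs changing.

Keep the current mounting. Slight tilt matters when a threadlike specimen is cut lengthwise, because a degree or two carries one end out of the section. That case calls for re-embedding on an OCT bed already cut flat on the chuck.

These sections are transverse, so the same tilt barely changes the profile, and a small round spot is exactly what should appear. Re-embedding would add handling for little benefit. Continue at the usual thickness and collect the dozen sections, keeping their OCT from overlapping on the capture area.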